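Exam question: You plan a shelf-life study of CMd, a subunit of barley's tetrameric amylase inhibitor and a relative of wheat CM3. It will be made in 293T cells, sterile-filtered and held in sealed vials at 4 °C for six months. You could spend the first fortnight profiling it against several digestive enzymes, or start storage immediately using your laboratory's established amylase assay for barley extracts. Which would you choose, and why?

Model answer: Microbial spoilage is a common concern over six months, but filtration and sealed vials address it.

The important detail is that an assay established for a natural mixture would be applied to one recombinant component. Such a component can lack the mixture's activity, possibly because it needs partners or because the host changes its structure. CMd might therefore be inactive against amylase from the first day, leaving no decline to measure and wasting the stored samples.

I would profile it first. Among the wheat amylase–trypsin inhibitors, human-cell CM3 and Pichia-made 0.19, CM1 and CM3 reportedly inhibit neither α-amylase nor trypsin. For human-cell CM3 the best-supported target is α-glucosidase, on slender evidence. Neither finding is assured for barley, so both need checking.

I would test a dilution series of fresh CMd against all three enzymes, including yeast α-glucosidase at pH 6.8 with p-nitrophenyl-α-D-glucopyranoside. Each assay needs matched buffer, a known inhibitor and a mock purification. Storage should begin once one enzyme shows dose-dependent inhibition that the mock lacks, and that enzyme should be used throughout.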